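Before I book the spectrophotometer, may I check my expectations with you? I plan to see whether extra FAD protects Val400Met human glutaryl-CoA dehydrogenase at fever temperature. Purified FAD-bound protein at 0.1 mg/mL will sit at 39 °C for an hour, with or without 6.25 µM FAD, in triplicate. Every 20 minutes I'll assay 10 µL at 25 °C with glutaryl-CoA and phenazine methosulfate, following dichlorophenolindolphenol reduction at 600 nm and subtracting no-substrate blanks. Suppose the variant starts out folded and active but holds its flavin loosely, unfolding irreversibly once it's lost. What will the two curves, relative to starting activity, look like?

At roughly 43 kDa per subunit, you have about 2.3 µM of flavin sites, so 6.25 µM FAD is nearly a threefold excess. Without it, dissociated flavin is scarce, and empty subunits have time to unfold. With it, rebinding competes better with unfolding, so less enzyme is lost each minute.

Could FAD carried into the cuvette mimic protection? In an assay of around 1 mL, it would be only about 60 nM. Your blanks remove background dye reduction, and normalizing each curve to its own starting value accounts for any immediate activation. Extra flavin also cannot revive irreversibly unfolded protein, so a gap that develops over time reflects enzyme preserved during heating.

Both curves should therefore start at 100%. The one without added FAD should fall steadily, perhaps roughly exponentially, while the supplemented one declines more slowly and stays above it at 20, 40 and 60 minutes. The size of the gap depends on affinity and unfolding rate, but you should see clear protection by FAD.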